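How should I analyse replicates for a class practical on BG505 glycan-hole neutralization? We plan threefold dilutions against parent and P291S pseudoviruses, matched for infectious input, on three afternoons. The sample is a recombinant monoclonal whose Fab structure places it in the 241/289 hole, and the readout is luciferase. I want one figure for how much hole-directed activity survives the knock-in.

**Best answer:** Unequal virus doses are the usual objection, but you have matched them.

What catches my eye is that one mutation stands for one epitope. An alteration can do unintended damage, as when a mutation meant only to inactivate a yeast lipid pump also slashes its yield. P291S does block antibodies to neighbouring C3/V4, so it can inflate hole estimates in plasma. That requires C3/V4 antibodies in the sample, however, and yours contains a single antibody already mapped to the hole.

Keep your two-virus design. Run both viruses together each afternoon and calculate 100 × parent IC50 / mutant IC50. Report the geometric mean and range of the three values, or an upper bound if inhibition of the mutant never reaches 50%.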